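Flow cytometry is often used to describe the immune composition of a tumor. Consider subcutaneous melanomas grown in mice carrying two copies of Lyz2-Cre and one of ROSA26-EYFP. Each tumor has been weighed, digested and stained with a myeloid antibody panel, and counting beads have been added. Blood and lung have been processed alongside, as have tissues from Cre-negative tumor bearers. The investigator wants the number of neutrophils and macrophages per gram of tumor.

The customary shortcut is to count EYFP-positive cells of each type and correct with labeling rates from healthy spleen. This can badly undercount the infiltrate, because labeling varies with location. In mammary tumors, even homozygous Cre may mark only around one neutrophil in five and one in two monocytes, macrophages and CD11b+ dendritic cells. Findings differ between laboratories, and melanoma needs its own measurement.

Count cells by surface markers, without an EYFP gate, and convert to cells per gram using the beads and tumor weight. Then, for each population and tissue, calculate the labeled fraction as EYFP-positive cells divided by all cells in that marker gate. Set the threshold on the matching Cre-negative sample.

Use the lung as an internal check. Its neutrophils tend to be better labeled than those in a tumor, and near-total labeling of alveolar macrophages confirms a functioning driver and reporter.

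If tumor labeling is low, sort positive and negative cells and test their genomic DNA for recombination. Fluorescence alone cannot separate an unrecombined reporter from a dim one.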